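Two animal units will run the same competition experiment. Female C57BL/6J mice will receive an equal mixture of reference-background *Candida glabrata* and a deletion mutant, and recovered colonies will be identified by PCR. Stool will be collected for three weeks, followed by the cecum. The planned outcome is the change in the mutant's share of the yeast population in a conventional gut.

Each unit must first qualify through its own wild-type pilot. Untreated, chow-fed mice can retain roughly 10³ CFU/g in the cecum for 21 days, but only one facility supports that figure. Loss within 2–6 days also occurs at similar doses, without a known explanation, so success at one unit will not qualify the other.

Pilots will use several cages, plain water, one 10⁸-cell gavage and separately caged saline controls. Antibiotics are excluded because relieving bacterial competition could rescue the mutant. Qualification requires negative controls and a plateau lasting through day 21 in most recipients. A failing unit will verify inoculum viability and detection limits before concluding that its mice clear the yeast.

Weighed samples will be plated undiluted on chromogenic Candida agar. At the anticipated burden, 0.1 mL from 50 mg in 1 mL supplies about five colonies, too few for a useful ratio. We will therefore reduce the buffer and spread multiple plates.

For each strain and unit, we will report the fraction positive, log CFU/g and detection limit. Mice yielding neither strain will count as negative and receive no ratio.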